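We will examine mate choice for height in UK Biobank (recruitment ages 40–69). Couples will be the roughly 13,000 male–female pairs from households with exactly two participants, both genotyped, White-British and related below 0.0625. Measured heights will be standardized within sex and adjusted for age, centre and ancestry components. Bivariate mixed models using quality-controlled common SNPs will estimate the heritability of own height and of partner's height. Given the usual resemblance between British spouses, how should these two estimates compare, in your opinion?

Own height is strongly heritable, and common SNPs typically capture roughly 50 to 60% of its variance. A person's genotype predicts their partner's height indirectly: it influences their own height, and people tend to pair with others of similar stature. The correlation between British spouses is modest, at roughly 0.2 to 0.3.

If pairing operates on height itself, the variance in partner's height explained by one's genotype is approximately own heritability multiplied by the square of that correlation. Taking 0.6 and 0.25 gives just under 0.04. The same variants underlie both signals, so their genetic correlation should be high and positive, although imprecisely estimated.

The couples are inferred from shared households, so some might not be partners. However, the relatedness threshold removes siblings and parent–child pairs, and unrelated men and women living together at these ages are overwhelmingly couples. Even if 5% were housemates with uncorrelated heights, a correlation of 0.25 would fall only to about 0.24, and the partner estimate would shrink by about a tenth of its value. That leaves the comparison intact. Adjusting for age, centre and ancestry also limits resemblance arising from birth cohort and geography.

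With about 26,000 genotyped people, standard errors should be roughly one to two percentage points. The gap between the estimates will be clear, although the smaller one will have considerable uncertainty relative to its size.

I would expect **about 50 to 60% for own height and about 2 to 5% for partner's height**, a difference of roughly ten- to twenty-five-fold. That small positive value is what ordinary assortative mating for height predicts.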